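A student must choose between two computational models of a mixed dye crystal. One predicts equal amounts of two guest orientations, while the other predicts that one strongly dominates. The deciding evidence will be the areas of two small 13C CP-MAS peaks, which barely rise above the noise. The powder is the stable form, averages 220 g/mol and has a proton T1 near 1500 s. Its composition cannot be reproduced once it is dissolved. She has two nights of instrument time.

**How can she get peaks good enough to test the models?**

She should ball-mill 150 mg of dry powder with 1.5 mg anhydrous CuCl2, about 1.6 mol%, for 30 minutes at 30 Hz. Proton T1 can fall to around a second with the crystal form intact. Since sensitivity at fixed time follows 1/√T1, one night could replace years of averaging on untreated powder.

**Shouldn't a dry additive leave the crystal interiors unaffected?**

It need not, since spin diffusion probably links interior protons to the paramagnetic copper. The estimate T1 ≈ R²/(π²D), with spin-diffusion coefficient D, can badly understate the benefit because the domain radius R is guessed and then squared. She should measure saturation recovery from 0.01 to 30 s, plus several far longer delays, and recycle at 1.3 × T1.

**What must she verify before rejecting either model?**

Evidence for the treatment is narrow, so she should compare diffraction before and after for new phases, shifted peaks or a halo, and mill fresh powder more gently if any appear. She also needs an independent population estimate from untreated material, as matching patterns cannot guarantee an unchanged ratio.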